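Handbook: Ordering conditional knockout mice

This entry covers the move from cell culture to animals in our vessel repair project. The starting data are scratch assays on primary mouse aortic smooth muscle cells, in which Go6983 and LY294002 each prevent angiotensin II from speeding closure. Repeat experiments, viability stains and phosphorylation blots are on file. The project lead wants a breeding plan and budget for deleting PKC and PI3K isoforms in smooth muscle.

Hold the order until each kinase has independent support. Both compounds reportedly affect L-type calcium channels, so one side effect could explain both hits while passing every filed control.

1. Repeat with unrelated inhibitors, such as replenished wortmannin and a PKC pseudosubstrate, because different chemistry is less likely to share off-targets. Confirm kinase suppression.
2. Titrate nifedipine and diltiazem separately, because slowed closure with both provisionally implicates the channel.
3. Apply PMA alone to learn whether activating conventional and novel PKCs suffices.
4. Budget only for kinases whose inhibitors agree, because breeding for a false target wastes months.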